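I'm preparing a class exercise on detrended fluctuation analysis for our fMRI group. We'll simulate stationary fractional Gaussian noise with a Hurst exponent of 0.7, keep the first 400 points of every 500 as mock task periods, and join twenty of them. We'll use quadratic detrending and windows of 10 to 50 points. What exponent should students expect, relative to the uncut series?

Joining excerpts can change a measure of temporal correlation if it disturbs the structure being fitted. With short, phase-locked pieces of task BOLD, the exponent generally climbs towards that of segmented rest, possibly because the trial rhythm is altered. Those values have to be compared regionally with similarly cut data.

Your signal, however, is stationary, positively correlated fractal noise, which tolerates cutting and stitching. It has no trial rhythm, and most of your windows won't even contain a join. Students should get about 0.7 from both versions, with some sampling scatter. Have them fit the two slopes over 10 to 50 points and compare them directly.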